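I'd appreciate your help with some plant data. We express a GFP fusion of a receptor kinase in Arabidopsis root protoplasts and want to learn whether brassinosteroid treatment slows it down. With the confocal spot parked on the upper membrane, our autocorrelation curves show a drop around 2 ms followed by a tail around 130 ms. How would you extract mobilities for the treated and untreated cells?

Allow for two moving populations. Your spot also samples cytoplasm, where intact kinase on endomembranes could produce a 2 ms drop easily mistaken for GFP blinking.

1. Add a slow 2D diffusion term to a fast 3D term, fixing the focal shape by calibration.
2. Multiply that sum by a dark-state factor, starting its lifetime at 5–10 µs.
3. Verify the assignment, since it comes from animal receptors, by doubling the pinhole diameter. A delayed drop indicates diffusion, while a stationary one indicates photophysics.
4. Compare the slow diffusion times between treatments at matching optical settings.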